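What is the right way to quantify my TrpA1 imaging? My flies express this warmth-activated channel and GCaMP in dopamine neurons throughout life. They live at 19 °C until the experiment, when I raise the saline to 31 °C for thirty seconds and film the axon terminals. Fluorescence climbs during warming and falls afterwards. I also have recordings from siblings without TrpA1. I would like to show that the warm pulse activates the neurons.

**Best answer:** Compare the warming response directly with that of the siblings lacking TrpA1, because temperature alone can affect both GCaMP fluorescence and neuronal activity.

Register the frames, check that warming has not shifted the focus, and draw a region around the terminals. After background subtraction, take the ten seconds before heating as F0 and compute (F − F0)/F0. Average this over the same warm interval in every animal. Then report the difference between genotypes with a confidence interval, using one value per fly.

You would need more than terminal imaging if the flies had spent days with the channel active. Over that time, calcium influx can adjust until it no longer reflects firing, and you would want to count spikes during current injection. But TrpA1 is essentially closed at 19 °C, so lifelong expression in your flies amounts to thirty seconds of stimulation. If the rise exceeds that in the siblings and reverses on cooling, go ahead and conclude that the pulse activates the neurons.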